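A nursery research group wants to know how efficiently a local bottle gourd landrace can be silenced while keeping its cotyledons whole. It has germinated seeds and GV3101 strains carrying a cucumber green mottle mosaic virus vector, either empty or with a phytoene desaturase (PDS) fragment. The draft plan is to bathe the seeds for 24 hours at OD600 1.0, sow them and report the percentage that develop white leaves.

That percentage could make a responsive landrace look difficult to silence, understating the achievable rate by something like a factor of four. It would describe a single density, borrowed from leaf infiltration.

Consider how a bleached seedling comes about. Bacteria must deliver the vector, the seedling must survive, and silencing must develop in its true leaves. With very few bacteria, delivery is limiting, so adding more helps. If delivery were all that mattered, success would rise and level off. In long seed treatments, however, it often declines again, perhaps through stress or defence responses, although the mechanism is unproven. The result is a peak at low density, provisionally near 0.4 for bottle gourd. Support for that exact value is slim, so the group should locate its own peak.

The quantity to maximise follows from the same chain of events:

Yield = (survivors ÷ seeds treated) × (usable silenced seedlings ÷ survivors) = usable silenced seedlings ÷ seeds treated.

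To measure it, grow both strains under antibiotic selection for about 24 hours at 28°C. Transfer the cells into 10 mM MES, 10 mM MgCl2 and 100 µM acetosyringone. Dilution conserves cell number, so stock volume × stock OD600 = final volume × target OD600. Thus 40 mL at 0.4 requires 10 mL of a stock at 1.6, plus 30 mL of buffer. Prepare 0.2, 0.6, 0.8 and 1.0 likewise.

Give replicate seed batches exactly one day in each suspension, then sow. Soaking can deliver the vector unaided, so withhold vacuum, wounding, surfactant and antioxidants while establishing density.

About three weeks later, record survival and true-leaf bleaching. Judge each PDS batch against empty-vector plants given the same density, since bacterial overload can imitate the symptom. Report the best yield together with its density. Because yield describes only how often silencing occurs, measure its strength separately by RT-qPCR in the tissue of interest at grafting age.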